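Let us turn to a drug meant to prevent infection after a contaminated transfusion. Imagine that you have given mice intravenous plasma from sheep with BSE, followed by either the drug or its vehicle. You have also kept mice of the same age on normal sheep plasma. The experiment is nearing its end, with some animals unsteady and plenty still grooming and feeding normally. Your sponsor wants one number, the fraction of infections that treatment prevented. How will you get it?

Most people would blot brain and spleen for protease-resistant prion protein, or PrP, and count the positives. But after intravenous blood products, particularly plasma, that can miss a large share of cases. Some mice, including healthy-looking old ones, have deposits detectable only by spinal cord immunohistochemistry. Others have transmissible illness with no detectable abnormal PrP. A drug that merely changed the presentation would look protective.

So first, record limb and tail weakness, and sample everybody, survivors and controls included.

Second, take brain with brainstem, spleen, and the whole cord with its dorsal roots. Fix half the brain and spleen and freeze the rest. Fix cervical, thoracic and lumbar cord, freezing short intervening pieces. That fixed cord matters most, because lesions can be patchy and cord blots negative.

Third, run your proteinase K blots on brain and spleen, but immunostain every fixed tissue regardless. SAF-32 is a usable antibody in mice. Validate the pretreatment on positive cord and aged negative cord.

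Fourth, score spongiform change and neuronal vacuolation on coded haematoxylin and eosin slides, by brain region and cord level. Your aged controls set the thresholds.

Fifth, classify. Resistant PrP or specific deposits anywhere means infected, with spinal-only and symptom-free cases listed separately. Unexplained signs or excess lesions alone mean suspected. Investigate other causes and bioassay frozen tissue where necessary, since negative PMCA or RT-QuIC cannot clear these mice. Say "no infection detected" only when signs, lesions and abnormal PrP are all absent. Without cord histology, an otherwise negative mouse is indeterminate.

Finally, divide the treated attack rate by the vehicle attack rate and subtract from one. Give your sponsor three estimates with confidence intervals: blot positives, all infected, and infected plus suspected. A dwindling benefit suggests atypical breakthrough. We cannot assume how often sheep plasma produces these forms, so look to your vehicle group for that.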